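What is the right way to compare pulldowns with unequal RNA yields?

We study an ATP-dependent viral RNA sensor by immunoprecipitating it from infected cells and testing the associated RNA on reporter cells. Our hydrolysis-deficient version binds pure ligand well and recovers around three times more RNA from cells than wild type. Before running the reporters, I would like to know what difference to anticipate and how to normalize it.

Set up for a mutant signal that may be indistinguishable from background. Expecting one-third of wild-type activity assumes that the true ligand is still captured in full. RIG-I needs hydrolysis to escape host duplexes, and without it the bound RNA is essentially non-stimulatory, apparently because host RNA monopolizes the protein. Binding to pure ligand cannot reveal this, as nothing is competing.

Define your floor with an irrelevant protein and an RNA-binding mutant, both pulled down from infected cells. Transfect equal masses, starting around 250 ng per well of a 24-well plate, beside a wild-type dilution curve. Use that curve to obtain relative activity per mass, A. Multiply by Y, the mutant-to-wild-type ratio of RNA per recovered protein. A product near one means dilution, while a much smaller product indicates lost stimulatory RNA. Give an upper bound for readings at the floor.

The evidence comes from overexpressed RIG-I, so verify it for your sensor. Measure viral RNA in inputs and pulldowns to separate weaker infection from poorer capture, and mix the preparations to exclude reporter inhibition.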